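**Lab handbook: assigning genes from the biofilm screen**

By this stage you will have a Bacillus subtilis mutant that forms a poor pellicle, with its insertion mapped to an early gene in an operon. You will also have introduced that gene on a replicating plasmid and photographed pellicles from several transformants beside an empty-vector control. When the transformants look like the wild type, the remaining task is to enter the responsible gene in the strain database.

Complete these steps before naming a gene. The insertion may have silenced the rest of the operon, and your plasmid may have reactivated it by recombining at the locus. That mechanism rests on limited, indirect evidence, and its frequency is unknown, so we test each strain.

1. **Sample the cultures you score.** Include wild type, mutant, empty-vector control and each rescued clone. Empty vector shares no sequence with the locus, and independent transformants can all undergo the same change, so neither settles the question.
2. **Measure downstream expression.** This is the deciding measurement. Use immunoblots or RT-qPCR for genes absent from the plasmid, so that the signal must come from the chromosome.
3. **Look for repair.** Amplify with chromosomal primers outside the cloned region. A product of wild-type size suggests that a double crossover removed the insertion.
4. **Look for integration.** Use vector-to-chromosome junction PCR or a Southern blot. A single crossover downstream of the insertion puts the plasmid promoter and an intact gene ahead of the remaining operon. The marker stays and free plasmid may persist, so resistance and minipreps cannot exclude this.
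5. **Read the results together.** Normal pellicles with downstream genes still silent mean that the supplied gene suffices for rescue. If expression has returned, enter only the operon, because those genes could explain none, some or all of the recovery.
6. **Resolve ambiguous cases.** Make an unmarked in-frame deletion and complement it from a distant site with minimal shared sequence, or give the insertion mutant only the downstream genes. Either separates the contributions, provided you verify expression again.
7. **Consult other alleles.** If an equally polar insertion preserves the first gene's relevant function and gives normal pellicles, downstream loss alone is an unlikely cause. A confounded rescue does not rule your candidate out.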